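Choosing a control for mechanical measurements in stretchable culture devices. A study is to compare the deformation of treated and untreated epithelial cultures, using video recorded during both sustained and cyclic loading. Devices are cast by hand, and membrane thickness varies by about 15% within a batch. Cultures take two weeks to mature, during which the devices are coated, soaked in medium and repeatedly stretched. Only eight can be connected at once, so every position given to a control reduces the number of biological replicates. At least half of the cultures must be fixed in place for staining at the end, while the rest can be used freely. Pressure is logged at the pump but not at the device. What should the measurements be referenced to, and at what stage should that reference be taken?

Reference each device to itself, since a 15% spread in thickness makes separate blanks a poor match and they cost replicates. The best cell-free reference is taken at the end, by recording the culture, removing the cells and immediately recording again. That captures the same membrane with the same two weeks of ageing.

Only the unfixed half can be stripped, so also record all eight before seeding, after coating, overnight soaking at 37 °C and cycling until the response settles. The stripped devices then show how far that early baseline drifts, giving a correction and its uncertainty for the fixed ones. If drift is inconsistent, restrict claims about the tissue's own contribution to the stripped devices.

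In every recording, end the hold with an abrupt release and fit the recoil time constant. Thick epithelium can slow recoil and reduce cyclic amplitude without detectably changing held strain, so a static reference alone could miss it. This does not hold in every system, so check that stripping shifts the time constant beyond the scatter between releases.

For the treatment comparison itself, record every mature culture just before dosing and compare the changes in treated and untreated groups. Use four of each, strip two per group, and repeat across batches.

Keep each device on the same port and tubing, with identical holds, frequency and temperature, because pump pressure does not reveal lag or losses downstream. A temporary sensor teed in at the device is a worthwhile check. Remove cells with trypsin, followed by mild detergent if needed, and confirm clearance by microscopy. Test that procedure beforehand on a spare coated device to ensure it does not alter the response.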